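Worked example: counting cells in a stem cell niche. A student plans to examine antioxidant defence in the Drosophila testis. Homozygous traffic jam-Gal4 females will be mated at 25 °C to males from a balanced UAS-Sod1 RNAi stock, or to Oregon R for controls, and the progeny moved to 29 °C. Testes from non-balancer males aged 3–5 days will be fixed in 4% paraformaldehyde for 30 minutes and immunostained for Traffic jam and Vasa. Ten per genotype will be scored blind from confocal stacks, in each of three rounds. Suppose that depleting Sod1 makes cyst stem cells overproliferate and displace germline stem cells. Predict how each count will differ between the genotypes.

I'll start with who inherits what. Homozygous mothers give every son one copy of the driver, and non-balancer sons of the RNAi cross also carry the hairpin. Both groups get their X chromosome from the same maternal stock and share the move to 29 °C. Their paternal backgrounds differ, which might shift the germline stem cell count by roughly one cell, but that is unlikely to hide substantial displacement.

Next I wonder whether the markers can show the supposed change. Traffic jam labels cyst stem cells and their early daughters, and the hub more weakly, so it doesn't give a pure stem cell count. Still, overproliferation should enlarge that labelled pool, and the small, compact hub can be recognised and excluded.

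Vasa labels germ cells generally, so displaced stem cells will remain positive. That would obscure the loss if I counted every stained cell, but germline stem cells are scored by contact with the hub. In confocal stacks I can locate the hub as a Vasa-negative cluster of small nuclei and see where somatic cells have intervened.

I therefore predict more Traffic jam-positive cells near the apex in the knockdown, and fewer Vasa-positive cells touching the hub, than in the controls. Controls should have roughly eight to ten germline stem cells in a rosette, while knockdown testes should have a broken rosette with somatic cells filling the gaps. The premise sets these directions, but not the size of either change.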